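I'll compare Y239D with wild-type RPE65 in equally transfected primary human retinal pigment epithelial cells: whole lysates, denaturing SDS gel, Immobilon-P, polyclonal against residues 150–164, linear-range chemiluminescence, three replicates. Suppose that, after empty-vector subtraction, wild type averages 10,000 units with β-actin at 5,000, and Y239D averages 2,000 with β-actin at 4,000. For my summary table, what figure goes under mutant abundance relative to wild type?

Enter 0.25, or 25% of wild type.

Normalised to β-actin, wild type is 10,000/5,000 = 2.0 and Y239D is 2,000/4,000 = 0.5. The relative abundance is therefore 0.5/2.0 = 0.25, a fourfold reduction. The raw bands alone would give 20%, but the actin signal indicates that the mutant lanes received only 80% as much material.

A weaker band could mislead if the antibody bound the mutant less well, but that would require the substitution to alter or hide its epitope. Residue 239 lies 75 residues beyond the end of the 150–164 peptide, so the recognised sequence is identical in both proteins, and SDS denaturation removes folding differences that might mask it. With detection in the linear range, the band ratio can be read as a ratio of protein amounts.

For the error estimate, calculate the same normalised ratio within each of the three replicates and report their spread. The entry from these averages should read "Y239D: 25% of wild type, normalised to β-actin, n = 3."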